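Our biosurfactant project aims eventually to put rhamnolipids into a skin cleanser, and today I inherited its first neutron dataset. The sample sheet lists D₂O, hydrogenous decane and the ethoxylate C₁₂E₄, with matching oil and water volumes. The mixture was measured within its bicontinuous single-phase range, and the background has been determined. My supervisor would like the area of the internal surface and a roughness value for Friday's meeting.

The mention of rhamnolipids makes me pause. Large protiated sugar headgroups can contribute additional scattering in the tail, so that a conventional fit returns an exaggerated area and a deceptively sharp boundary. Salt-free, charged di-rhamnolipid may leave no usable Porod region. However, the sheet shows that this cell held only C₁₂E₄ as surfactant. It has no sugar headgroup, so I can treat the boundary as one diffuse step.

I will take off the known background and obtain K and the roughness t from I = Kq⁻⁴exp(−q²t²). Replotting as q⁴exp(q²t²)I will show whether I have chosen the flat region properly, as I would check for any sample.

After that I need Q = ∫q²I dq, including the extrapolated ends. Because the oil and water volumes match, φ is one half, and S/V = πφ(1−φ)K/Q reduces to πK/(4Q).

Provided the plateau is clean, Friday's slide will show S/V and t as normal measured values with error bars. I see no need for a more elaborate film model or extra beamtime.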